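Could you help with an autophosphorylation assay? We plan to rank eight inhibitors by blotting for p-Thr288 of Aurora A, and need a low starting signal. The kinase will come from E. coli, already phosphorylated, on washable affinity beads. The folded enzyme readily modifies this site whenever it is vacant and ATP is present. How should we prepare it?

Carryover of whatever removes the phosphate is the usual fear, but your beads let you wash it away.

Your job resembles a harder one, in which a site is modified only during folding, so clearing it leaves a protein that cannot respond. Ser97 of DYRK1A behaves that way. Even cold-expressed wild type fails there, probably for lack of an earlier tyrosine phosphorylation. It takes Y319E or Y319D expressed at about 6 °C, the Tyr321 equivalents being prone to aggregate.

That difficulty requires a reaction the mature enzyme can no longer perform, and yours performs it readily. Express wild type as usual, and treat the beads with lambda phosphatase in its manganese-containing buffer. Wash thoroughly, move into kinase buffer with phosphatase inhibitors, and add compound followed by magnesium and ATP. Stop while the vehicle signal is still rising, and blot for p-Thr288 and total kinase.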